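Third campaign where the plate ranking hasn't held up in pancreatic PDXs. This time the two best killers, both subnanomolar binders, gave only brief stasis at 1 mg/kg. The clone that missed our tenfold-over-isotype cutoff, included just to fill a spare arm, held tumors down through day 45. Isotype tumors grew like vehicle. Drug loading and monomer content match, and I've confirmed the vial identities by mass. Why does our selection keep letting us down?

Your screen is probably selecting against tumor penetration. Monolayers reward tight binding because every cell is exposed. In a stromal pancreatic PDX at 1 mg/kg, subnanomolar binders get used up near vessels, while a weaker or slower-internalizing clone reaches more cells. Your isotype cutoff compounds this, since nonspecific uptake can kill cells at concentrations where a weak binder barely occupies its target. Even a lenient cutoff can discard your best clone.

To check, give the three ADCs at 1 mg/kg to about three mice each per time point, and stain tumors at 24 and 72 hours for human IgG, CD31 and target. Perivascular cuffs with the losers and broader staining with the winner would support this. Co-dosing three to eight times as much matching naked antibody may rescue them, provided expression is high.

Collect plasma for at least three weeks too, because faster clearance is the next suspect and may not show in week one. Low exposure that persists in tumor-free mice suggests mouse antigen binding or stickiness, favoring another clone. Loss only in tumor bearers suggests shed antigen or a tumor sink, which a higher dose may overcome. If exposure and distribution match, compare binding and internalization on dissociated PDX cells, and screen on those if they differ from your line.

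I'd advance the day 45 clone and revisit earlier rejects. Next campaign, keep every well-made conjugate that binds specifically and internalizes when titrated well above its Kd, even if it kills no better than isotype. Then take clones spanning roughly 0.5 to 50 nM, since the best affinity is hard to predict, into spheroid penetration assays and a small PDX pilot with the isotype. Lower doses about threefold until they separate, and choose on tolerability and tumor control over six to seven weeks.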